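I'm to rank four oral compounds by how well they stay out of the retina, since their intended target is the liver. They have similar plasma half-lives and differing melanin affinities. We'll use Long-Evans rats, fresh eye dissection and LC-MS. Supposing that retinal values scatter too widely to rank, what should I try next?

I notice that all my first ideas keep the tissue untreated, as though any processing would erase the analyte. But measurable molecules often come through treatments that kill cells. Alkali ought to make tuberculosis DNA useless for a sequencing method needing paired strands, yet cleaned-up extracts can work, for reasons unknown.

Formalin is the option I'm excluding. Without it, variable scraps of pigment cling to the retina, inflating the strong binders most. Extra rats wouldn't remove that bias, and I might reject a good compound.

So I'd try a short fixation, which releases the retina more cleanly and leaves pigmented eyes with roughly their fresh drug content. Fluids come out first, with the eye in place, followed by 90 minutes in 10% neutral buffered formalin at room temperature.

That retention is unexplained, little tested and poorer in albinos. For each compound I'll fix one eye, leave the other fresh, and compare the combined retina, pigmented layers and sclera before ranking anything.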